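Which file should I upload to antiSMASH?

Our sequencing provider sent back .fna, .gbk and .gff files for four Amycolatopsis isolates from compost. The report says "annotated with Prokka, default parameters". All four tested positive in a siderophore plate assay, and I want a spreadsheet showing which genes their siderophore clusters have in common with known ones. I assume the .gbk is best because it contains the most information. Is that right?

**Accepted answer**

Use the .fna, and leave out the .gff too. Locally, that means:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir isolate1 isolate1.fna`

The .gbk has more labels, but it may have fewer genes. With your provider's settings, Prokka throws away a coding sequence when it overlaps something identified as an RNA. Even a shaky tRNA call facing the other way can take out a whole biosynthetic enzyme. When antiSMASH sees existing genes on a record, it trusts them and skips its own search, so your spreadsheet would say "missing" for something that is sitting in the DNA. Starting from FASTA bypasses that filter.

Do the same for the known clusters wherever you can download their sequence, but hang on to their curated names and functions. Fill in the rows by comparing proteins and their order, and run tblastn before believing any blank. You can add the provider's locus tags later by matching position and strand.

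I can't tell you how frequently this happens, as the evidence is limited. If you verify that the .gbk omits nothing in those regions, it is fine to use.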